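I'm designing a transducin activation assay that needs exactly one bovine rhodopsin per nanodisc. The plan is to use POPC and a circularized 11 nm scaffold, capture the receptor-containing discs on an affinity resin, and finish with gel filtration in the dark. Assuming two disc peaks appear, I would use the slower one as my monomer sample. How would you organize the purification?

Build in a measurement of receptors per disc before you commit to a peak. Slower elution does not guarantee fewer copies. For human VDAC1 in cMSP1D1 and DMPC/DMPG, the slower Superdex 200 peak is the one with two copies, and it nearly coincides with the largely one-copy peak obtained using the smaller cMSP1D1ΔH5. Whether rhodopsin in POPC behaves that way remains an open question.

Keep your affinity step, since empty discs would drag down an occupancy estimate. After gel filtration, store each peak separately and set the intervening fractions aside.

Next, run both on an SDS gel with a dilution series of rhodopsin and another of scaffold. Work out the receptor:scaffold molar ratio and double it, because two belts surround every disc. A ratio near 0.5 suggests one receptor, while a ratio near 1 suggests two.

That result is only an average, so follow it with single-particle cryo-EM of each peak and count the helical bundles. Take the peak with one bundle per disc into the transducin assay, wherever it elutes.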